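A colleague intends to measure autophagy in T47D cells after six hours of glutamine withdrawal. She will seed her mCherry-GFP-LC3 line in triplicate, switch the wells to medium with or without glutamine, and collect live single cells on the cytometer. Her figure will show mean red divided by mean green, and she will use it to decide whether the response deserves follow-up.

The culture design is sound, but the figure assumes that red fluorescence stays put. In MCF-7 cells, six hours of starvation reduces mCherry almost as much as GFP, and dividing one by the other erases most of the response. If glutamine withdrawal does the same in T47D, she could abandon a real effect. Per-cell ratios would reduce expression noise but erase the shared change just the same.

This behaviour is not consistent across laboratories, and she is using another line and a narrower deprivation. I recommend the following steps.

1. Run a six-hour pilot with complete, glutamine-free and full starvation media, each with vehicle or 0.1 μM bafilomycin A1.
2. Keep gates and detector settings fixed, and plot mean GFP, mean mCherry and their ratio. This is the most important step. Look for a fall in mCherry that is large enough to flatten the ratio and that bafilomycin prevents.
3. If she finds one, repeat the experiment alongside T47D cells expressing mCherry-GFP without LC3, treated identically. They offer a practical estimate of fluorescence shifts unrelated to LC3.
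4. Within each line and channel, divide the glutamine-free mean by the complete-medium mean.
5. Divide the LC3 line's result by that of the line without LC3, and subtract the quotient from one. A positive score means that withdrawal left less signal, and a negative score means that it left more.
6. Present GFP loss and mCherry loss side by side, without dividing one by the other.

Any later harvest needs its own pilot. By sixteen hours of starvation in MCF-7, GFP has dropped much further than mCherry, and the ratio retains most of the response.

She should keep her planned figure if mCherry is stable in the pilot. If it shows the fall described in step 2, she should base the follow-up decision on the two corrected scores.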